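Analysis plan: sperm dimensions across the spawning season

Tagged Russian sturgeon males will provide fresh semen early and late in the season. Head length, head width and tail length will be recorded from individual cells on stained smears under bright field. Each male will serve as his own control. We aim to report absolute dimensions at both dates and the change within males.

Smears will receive Spermac: 5 minutes of fixation, 15 minutes of air-drying at 37 °C, and 1 minute each in A, B and C, each followed by tap water. Diff-Quik and plain eosin are excluded because they swell heads, while shortened exposures give inadequate contrast. Pairing samples would not correct inflated absolute dimensions.

Because validation is limited, initial slides will be checked for slender heads and tails of roughly 50 µm. We will measure about 30 cells per sample on dried slides at 1000×, then subtract each male's early means from his late means.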